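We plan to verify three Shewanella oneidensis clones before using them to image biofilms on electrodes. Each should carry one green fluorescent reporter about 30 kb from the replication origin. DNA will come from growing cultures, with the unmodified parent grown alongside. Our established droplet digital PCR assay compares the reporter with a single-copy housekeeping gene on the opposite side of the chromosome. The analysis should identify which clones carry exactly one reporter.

The housekeeping reference will be checked before any clone is scored. In Treponema pallidum SS14, droplet PCR reads a single copy near the origin about one-third to two-thirds too high against the distant gene tp0574, probably because chromosomes are partly replicated. If Shewanella behaves similarly, a correct clone could appear to carry extra reporters. We will not borrow a correction factor from that species.

We will choose a single-copy gene within roughly 10 kb of the reporter and absent from the entire vector. DNA will be digested to separate tandem copies while leaving the amplified targets intact. Each assay will yield λ = −ln(negative droplets/total droplets).

At equal DNA input, we will calculate λ_neighbor/λ_housekeeping in both parent and clones. Ratios near 1 will let us keep the housekeeping gene for these conditions. Otherwise, copy number will be λ_reporter/λ_neighbor.

Replicate parent cultures, harvested like the clones, will define the single-copy range through their native insertion site measured against the neighbor. We will accept clones that fit this range, lack vector backbone and show the intended structure by whole-locus sequencing.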